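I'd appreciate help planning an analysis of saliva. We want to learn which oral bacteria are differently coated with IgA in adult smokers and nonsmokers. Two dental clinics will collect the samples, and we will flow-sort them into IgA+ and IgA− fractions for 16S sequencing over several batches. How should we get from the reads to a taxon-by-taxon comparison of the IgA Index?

The standard route is to rarefy and compare indices, but matching final depths does not guarantee comparable samples. In young children's stool, after flow sorting, V4 MiSeq and DADA2, the overall profile remains related to the raw read imbalance between fractions, whatever the cause. Your saliva data deserve a check for the same pattern.

Begin by saving each donor's log2(IgA+ reads / IgA− reads). Display it by smoking status and batch, and flag the comparison as confounded if smokers and nonsmokers barely overlap.

Then rarefy, add 0.0000001 to the relative abundances, and calculate −(log pos − log neg) / (log pos + log neg). Remove taxa absent from at least three quarters of any batch's samples. Use Euclidean PERMANOVA to test imbalance and batch.

Model each taxon on smoking, imbalance, batch, clinic, age and sex, controlling false discoveries. Bootstrap the hits and compare their signs across batches. The imbalance term could take real biology with it, and its benefit to accuracy is unproven, so run the models again without it and put both versions in your paper.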